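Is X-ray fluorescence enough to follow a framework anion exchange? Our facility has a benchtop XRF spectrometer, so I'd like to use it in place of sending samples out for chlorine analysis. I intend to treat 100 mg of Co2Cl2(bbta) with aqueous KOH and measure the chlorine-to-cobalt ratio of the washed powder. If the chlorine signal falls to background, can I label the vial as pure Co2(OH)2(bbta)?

No. XRF counts cobalt whichever phase holds it, and KOH exchange of this framework can leave significant Co(OH)2. Both solids are chlorine-free, so a mixture gives the very reading you are hoping for. Seeing framework peaks in a diffraction pattern would not establish purity either.

The case against KOH rests on a slim body of diffraction work and varies from lab to lab, so you need to look at your own solid. Make it with ammonia, which largely prevents the problem.

Leave the desolvated powder in 100 mL of 1 M aqueous ammonia for 24 hours at room temperature. Do this three times, filtering and renewing the solution. Follow with three days in water, changed daily until no longer basic, a methanol rinse, and 12 hours under vacuum at 160 °C.

Use XRF to follow chloride removal, and run powder diffraction with cobalt fluorescence suppressed to search for Co(OH)2. You should find background chlorine and only framework reflections. At that point, label the vial Co2(OH)2(bbta) and store it under nitrogen.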